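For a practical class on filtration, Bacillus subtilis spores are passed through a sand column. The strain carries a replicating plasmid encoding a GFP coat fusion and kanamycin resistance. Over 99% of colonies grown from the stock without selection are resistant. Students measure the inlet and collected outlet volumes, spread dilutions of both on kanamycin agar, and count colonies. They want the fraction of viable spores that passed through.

Each colony arises from a spore that germinates, grows and carries the marker. Let V be the number of viable spores loaded, r the resistant fraction, and f the fraction passing through. After scaling for dilution and volume, the expected inlet total is Vr and the outlet total is Vfr. Their ratio is f, provided that spores are well dispersed and plate equally well in both samples.

High retention becomes misleading when it is used to predict how many spores fluoresce. A plasmid-borne fusion can leave many resistant spores dark, because a visible label also needs expression in the mother cell, maturation and attachment. Here, however, the students count colonies on kanamycin. A dark resistant spore counts just as a bright one does, so the labeled fraction never enters the equation. Retention measures exactly the property being detected.

Proceed with the ordinary calculation. For each sample, divide colonies by the volume plated, multiply by the dilution factor and total sample volume, and average the replicate plates. Then divide the outlet total by the inlet total.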